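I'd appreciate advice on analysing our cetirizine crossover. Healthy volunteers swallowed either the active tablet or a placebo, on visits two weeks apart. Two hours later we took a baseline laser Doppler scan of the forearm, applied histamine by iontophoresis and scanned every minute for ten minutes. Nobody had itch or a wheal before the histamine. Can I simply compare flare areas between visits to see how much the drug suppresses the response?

Calculate cetirizine minus placebo flare area within each volunteer, and report the mean with its confidence interval. Define flare as the contiguous area above that visit's baseline pixel mean plus two standard deviations.

Hidden background flare matters when a pretreatment is injected into the skin, where even 100 µl of saline can produce about 3 cm² without itch or wheal. That finding varies between laboratories, so check it if you ever inject. Your volunteers swallowed tablets, so there is no injection flare to subtract. Your planned comparison is appropriate.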